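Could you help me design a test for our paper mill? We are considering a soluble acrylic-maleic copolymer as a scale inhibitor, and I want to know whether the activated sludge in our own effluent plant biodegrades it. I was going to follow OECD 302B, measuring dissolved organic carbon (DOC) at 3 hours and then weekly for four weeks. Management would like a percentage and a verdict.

Build the test around oxygen uptake, with DOC taken from the same set of bottles. DOC drops whenever carbon leaves the water, and the 3-hour sample misses anything that leaves later. With a soluble sulfonated polyester in urban sludge, removal can top 70% while oxygen shows only about a third biodegraded. That doesn't predict the result for your copolymer and industrial sludge, so go in assuming neither agreement nor a gap.

1. Aerate the mill sludge overnight, then wash it with three 15-minute centrifugations at 6,000 RCF.

2. Resuspend it in pH 7.2 mineral medium at about 100 mg/L solids. Up to 500 mg/L is allowed, but starting low helps meet the blank limit. Dose the copolymer at 2.5–4 mg solids per mg DOC.

3. Use sealed pressure-sensor bottles with NaOH traps. Size the headspace to supply the copolymer's oxygen demand plus 1–1.3 mg per mg solids.

4. Set up duplicates, blanks, a reference and toxicity controls. Keep them dark at 22–25 °C for 28 days.

5. Measure starting and final DOC after 15 minutes at 6,400 RCF and 0.45 μm filtration.

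6. Accept the run if the reference reaches 60% within 14 days, blanks stay at or below 150 mg O₂/L, replicate relative standard deviation is no more than 20%, final pH is 6.0–8.5, and leak and sulfite checks pass.

7. Calculate biodegradation as 100 × (test uptake − blank uptake) / theoretical or measured chemical oxygen demand of the dose.

Should DOC loss be high and uptake low, confirm that the bottles had oxygen to spare and describe the excess as removal without demonstrated mineralization. Give management the percentage from step 7, and tell them your sludge biodegrades the inhibitor only if it is at least 60%.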